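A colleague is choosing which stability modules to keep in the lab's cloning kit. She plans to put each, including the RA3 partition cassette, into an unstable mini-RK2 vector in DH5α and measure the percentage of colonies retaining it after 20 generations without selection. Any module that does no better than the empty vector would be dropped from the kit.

Cloning each module once and dropping the negatives could cost her a working part. Even between lac operators, RA3 looks inactive on this vector unless the backbone carries lacIq, which raises retention at her endpoint from about a tenth to roughly two thirds. She should flank the complete cassette with symmetric lac operators, leave all vector genes and the origin outside, add lacIq to the backbone, and grow without IPTG. RA3's place in the kit should rest on comparing that construct with its rapidly lost, matching empty vector.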